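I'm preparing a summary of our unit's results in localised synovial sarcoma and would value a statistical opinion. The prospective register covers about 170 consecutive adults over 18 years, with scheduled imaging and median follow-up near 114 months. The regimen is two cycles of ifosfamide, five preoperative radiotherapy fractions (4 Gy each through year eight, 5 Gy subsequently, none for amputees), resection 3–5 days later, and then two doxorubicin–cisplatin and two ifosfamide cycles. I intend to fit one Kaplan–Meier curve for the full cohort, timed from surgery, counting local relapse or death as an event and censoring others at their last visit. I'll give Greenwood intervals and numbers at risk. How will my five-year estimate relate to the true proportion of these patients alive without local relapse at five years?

Your endpoint suits Kaplan–Meier, because counting death as an event leaves no competing risk. The main question is whether censored patients resemble those still followed. The dose change could matter here, since recent patients both received 25 Gy and have the shortest follow-up. If they do better, the later part of the curve leans too heavily on the 20 Gy group and is pessimistic.

Assuming steady accrual, roughly 75 patients belong to the earlier period and 95 to the later. Even if you analyse immediately after recruitment closes, only about 47 lack five years of potential follow-up, which fits your median of 114 months. The earlier group makes up 44% of the cohort, but about 50% of those who could be observed at two years and 61% at five. As events tend to occur in the first few years, its effective excess weight is roughly 5–10 percentage points. Even a ten-point difference in outcome between periods would therefore shift your estimate by only about 0.5–1 point. The real difference may well be smaller, because many events will be deaths from metastases, which local dose is unlikely to change much.

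For comparison, an illustrative estimate of 70% would have a standard error of roughly 3.5–4 points, giving a 95% interval of about ±7–8. Bias from the dose change would rival that standard error only with an implausible gap of some 40 points or more between periods. Otherwise, pooling simply averages over the treatments your patients received.

Your five-year estimate should therefore be close to the true proportion alive without local relapse, with negligible bias and uncertainty fairly described by the Greenwood interval. Go ahead with the single curve, describing it as five-year local relapse-free survival from surgery for the whole cohort, across both dose periods and including amputees.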